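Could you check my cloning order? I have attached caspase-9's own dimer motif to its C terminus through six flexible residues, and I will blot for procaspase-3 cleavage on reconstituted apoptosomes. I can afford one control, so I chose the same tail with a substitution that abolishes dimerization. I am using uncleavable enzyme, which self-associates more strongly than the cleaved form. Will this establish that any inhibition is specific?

Order a scrambled tail instead, with the same composition and linker but the key contacts out of register. Your mutant tail could inhibit completely, because it is held at high local concentration beside an intact site, whereas the original mutation damages both partners. Stronger self-association may tighten that grip, since the tail mimics the partner.

Compare unfused, native-tail and scrambled-tail uncleavable enzymes at equal concentrations in your apoptosome buffer. Evidence for scrambles is limited, so claim specificity only if yours matches unfused enzyme while the native tail inhibits.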